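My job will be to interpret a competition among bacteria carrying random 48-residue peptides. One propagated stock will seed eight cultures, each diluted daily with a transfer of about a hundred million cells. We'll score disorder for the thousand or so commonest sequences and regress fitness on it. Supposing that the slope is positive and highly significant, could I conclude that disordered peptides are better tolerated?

Drift comes to mind first, but transfers that large leave it little room among common clones. I'm less sure that a thousand points means a thousand pieces of evidence. Things with a common ancestor share many traits at once, so a big clan can make any two of its traits seem linked.

Here the clan would be one insert and its mutants, abundant enough to make my list and present in all eight cultures. It could be a fifth of the points. If it happened to be both disordered and fit, I'd get that slope even with no trend among the other peptides.

I couldn't conclude anything until I'd made families the units. I'll cluster on pairwise mismatches by single linkage, pick a cutoff where the clusters stay put, and refit with family as a random effect. For R², I'll use family means weighted by 1/SE². I'll claim an association, among detectable families, only if it also survives keeping just the best-measured member of each.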